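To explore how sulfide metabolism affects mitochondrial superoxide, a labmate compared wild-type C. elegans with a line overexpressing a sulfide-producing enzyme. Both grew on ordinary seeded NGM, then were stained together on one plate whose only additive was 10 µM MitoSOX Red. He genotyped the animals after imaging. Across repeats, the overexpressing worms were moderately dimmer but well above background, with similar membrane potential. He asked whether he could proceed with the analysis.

He can proceed as planned. False suppression becomes a concern when an added compound, such as 100 µM sodium GYY4137, shares the agar with MitoSOX and quenches one group's probe. Here no donor was added, and both strains drew dye from the same plate, so there is no reagent pair to test or separate. He should quantify the terminal pharyngeal bulbs from raw images taken at fixed settings and compare the strains normally. The decrease is consistent with lower superoxide and, as usual, deserves support from an independent redox readout.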